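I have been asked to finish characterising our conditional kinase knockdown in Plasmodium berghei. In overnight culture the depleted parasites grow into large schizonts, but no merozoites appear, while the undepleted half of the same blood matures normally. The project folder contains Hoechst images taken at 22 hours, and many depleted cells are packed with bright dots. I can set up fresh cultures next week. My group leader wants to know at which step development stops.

I need to distinguish replication, chromosome segregation, nuclear division and segmentation. Calling those dots nuclei would blur the middle two. Plasmodium segregates chromosomes inside an intact envelope, and its last nuclear division accompanies segmentation, so one arrested nucleus may contain several dots. Sharper DNA images would not tell me which dots share an envelope. What matters most is counting nuclear bodies and DNA foci separately.

1. I will make Giemsa thin smears every two hours until after the controls mature, so that I can recognise a delay. I will count nuclear bodies and record merozoite formation separately.
2. Alongside a late smear, I will stain an aliquot with Hoechst 33342 for ten minutes at 37°C and record the spots as "Hoechst foci".
3. I will assess replication by flow cytometry, comparing Hoechst histograms and mean intensity among schizonts.
4. I will start with 100 schizonts per stain and condition in each of three independent experiments. Both counts get the bins 2–5, 6–10 and more than 10. Mature controls typically make 12–13 merozoites, so the top bin generally requires the final division.
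5. I will check that the stains roughly agree in segmented controls. If they disagree, my scoring needs fixing.

Then I can compare depleted with undepleted parasites within each stain. Two low counts suggest unfinished replication if DNA content is low, or impaired segregation if it is normal. Normal DNA and plentiful foci with few Giemsa nuclei suggest a failed final division, which alone should give up to about two foci per nucleus. Normal values throughout would point to segmentation itself.

Evidence for this discrepancy is limited, and Giemsa can merge crowded nuclei. I will report both counts as consistent with a particular arrest, and image the envelope before claiming that division failed or finished.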